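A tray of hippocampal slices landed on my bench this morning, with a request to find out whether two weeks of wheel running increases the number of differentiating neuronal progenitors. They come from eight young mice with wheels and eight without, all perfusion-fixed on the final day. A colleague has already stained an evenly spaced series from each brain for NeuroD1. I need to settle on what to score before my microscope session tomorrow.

NeuroD1 would worry me in bulk RNA from cultured postnatal slices, where it can look unchanged for two weeks despite a roughly 90% fall in granule cell production. There, without treatments, I would follow DCX and Hes5, which roughly halve within three days and end near a quarter.

These brains were fixed in the animal, so NeuroD1 still identifies the cells I want. I will code the slides, count clearly positive nuclei along the subgranular zone and inner granule layer, divide by the area sampled, and compare groups with one value per mouse.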